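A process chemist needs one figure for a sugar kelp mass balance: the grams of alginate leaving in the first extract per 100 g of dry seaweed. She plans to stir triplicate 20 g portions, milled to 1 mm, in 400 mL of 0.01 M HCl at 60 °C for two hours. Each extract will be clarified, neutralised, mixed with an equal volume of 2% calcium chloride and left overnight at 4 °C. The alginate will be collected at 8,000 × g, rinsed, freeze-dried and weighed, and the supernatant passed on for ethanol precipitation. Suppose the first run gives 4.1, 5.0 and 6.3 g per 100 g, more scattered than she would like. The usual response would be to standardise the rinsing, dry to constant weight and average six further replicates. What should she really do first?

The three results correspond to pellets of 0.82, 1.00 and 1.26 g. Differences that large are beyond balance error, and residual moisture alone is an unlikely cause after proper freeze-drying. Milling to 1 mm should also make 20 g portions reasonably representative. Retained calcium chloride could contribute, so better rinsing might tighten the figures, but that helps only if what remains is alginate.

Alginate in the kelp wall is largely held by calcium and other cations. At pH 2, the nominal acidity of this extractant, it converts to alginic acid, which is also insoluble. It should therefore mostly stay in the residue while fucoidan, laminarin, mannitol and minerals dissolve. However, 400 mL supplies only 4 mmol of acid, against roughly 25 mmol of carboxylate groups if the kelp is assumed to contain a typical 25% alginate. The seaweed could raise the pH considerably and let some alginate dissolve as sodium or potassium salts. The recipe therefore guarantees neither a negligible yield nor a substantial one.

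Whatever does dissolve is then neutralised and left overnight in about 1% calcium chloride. For the pellet's weight to be her answer, that step must bring down all the alginate and almost nothing else. Neither condition has been checked. Phosphate, protein, phenolics and some fucoidan could come down and survive rinsing, while short alginate chains or those poor in guluronate could stay dissolved. The errors run in opposite directions, and six more replicates would reveal neither.

The chemistry does not say which is larger. Only experimental results, so far limited, indicate that a calcium pellet from such mild acid can be mostly other material, so that its weight may overstate its alginate severalfold. Whether that is true of her kelp has to be measured.

She should first hydrolyse weighed portions of the three existing pellets, along with dried aliquots of their supernatants, and measure mannuronic and guluronic acids chromatographically. A known alginate carried through the same procedure will allow her to correct for hydrolysis losses. She should multiply the corrected sum of the two acids by 0.907 to express it as polymer, scale up to each whole fraction, and add pellet and supernatant together. Five times that mass is the alginate leaving per 100 g of seaweed. Further replication is worth considering only once she has seen the scatter in that figure.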